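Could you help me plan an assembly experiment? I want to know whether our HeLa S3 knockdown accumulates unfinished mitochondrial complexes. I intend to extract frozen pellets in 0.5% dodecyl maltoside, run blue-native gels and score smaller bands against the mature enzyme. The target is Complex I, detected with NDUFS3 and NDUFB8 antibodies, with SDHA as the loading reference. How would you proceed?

Your target is Complex I, and blue-native PAGE works for immunoblotting Complexes I–IV. Extracts like yours need a clear-native comparison when the conclusion rests on free F1 from ATP synthase, which blue-native conditions may release. None of your antibodies scores that band, so go ahead as planned. Extract control and knockdown pellets at the same detergent-to-protein ratio, load equal protein, and probe for NDUFS3 and NDUFB8. Normalise to Complex II using SDHA, then compare mature Complex I and its smaller species across independent cultures.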